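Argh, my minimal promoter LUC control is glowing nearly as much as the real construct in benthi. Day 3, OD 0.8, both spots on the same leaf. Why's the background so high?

My best bet is that something other than the minimal promoter is driving LUC, so check the plasmid map first. These are the causes I'd consider, in order:

- A 35S promoter elsewhere in the T-DNA, often on the selection marker or REN, can enhance a nearby minimal promoter. Move to a backbone without it, or drive that cassette with NOS.
- Agrobacterium itself can express LUC if the gene has no intron. Add luciferin to your infiltration suspension alone, and if it glows, switch to intron-containing LUC.
- Saturation or light spill can make unequal spots look alike. Shorten the exposure, then cut the spots apart and image them separately.
- OD 0.8 on day 3 can build up basal signal. Try OD 0.2 and read on day 2.

The bacterial and imaging checks take under an hour, so do those today. Sequence the control too, in case of a mix-up.

Next time, include promoterless LUC in the same backbone and 35S:LUC, leave a gap between patches, change gloves and syringes between strains, and compare LUC/REN across about six leaves. A bright promoterless spot implicates the backbone or bacteria. If both controls are dim beside 35S, your real promoter may simply be weak in benthi and need its transcription factor or inducing treatment.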